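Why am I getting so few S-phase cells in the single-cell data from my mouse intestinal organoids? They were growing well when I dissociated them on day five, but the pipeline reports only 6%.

I would first suspect that the 6% is averaged over many differentiated cells. By day five in standard ENR medium, organoids can grow well while division is confined to the buds. Check the stem and transit-amplifying clusters alone, using Lgr5, Olfm4 and Mki67. If they have plenty of S-phase cells but are outnumbered by Alpi- or Krt20-positive cells, the calls are probably fine. Harvesting on day two or three, or adding 3 micromolar CHIR99021, will enrich for cycling cells, although CHIR also alters differentiation.

If cells rich in Pcna, Mcm5 and Rrm2 are being called G1, suspect the scoring. Seurat's default lists come from human tumors, so use mouse orthologs, check how many match, and score all cell types together. Even with correct names, poorly suited markers can leave S-phase cells in G1, the fallback label when both scores are negative. Whether that happens in your organoids is uncertain, so trust EdU over the labels.

If progenitors are scarce, you may have lost them, because incompletely digested crypts stay on the strainer. Try TrypLE for 10 to 15 minutes at 37°C with trituration and 10 micromolar Y-27632, checking for single cells before filtering. Also make sure an upper UMI cutoff isn't removing RNA-rich cycling cells.

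To settle it, give a day-five culture 10 micromolar EdU for 30 minutes, image some organoids intact and dissociate the rest for flow. A flow result well above 6% points to capture or analysis, plentiful labeling only in intact organoids points to dissociation loss, and low labeling in both means the number is real.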